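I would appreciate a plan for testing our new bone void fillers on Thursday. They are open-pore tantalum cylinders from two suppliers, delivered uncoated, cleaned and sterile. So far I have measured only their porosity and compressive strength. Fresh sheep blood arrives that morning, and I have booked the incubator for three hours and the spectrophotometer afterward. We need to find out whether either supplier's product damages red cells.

Your booking is sufficient. Some bone fillers, notably degradable silicates, keep modifying the solution they sit in, so their effects on erythrocytes may emerge only after a routine assay has ended. For those I would schedule one-hour and next-day tubes with a full set of controls for each. Bare tantalum is highly resistant to corrosion and releases almost nothing into saline, so you can follow the normal schedule.

In the morning, wash the cells and make a 1% suspension in phosphate-buffered saline. Immerse three cylinders from each supplier in separate tubes at a fixed ratio of mass to volume. Include cells in saline, cells lysed in water, and cylinders in buffer alone.

After three hours at 37 °C, centrifuge the tubes and clear the supernatants with a second spin. Measure absorbance at 541 nm less that at 700 nm, and deduct the blanks. Percent hemolysis is 100 × (cylinder − saline control)/(water control − saline control).

Treat less than 2% as non-hemolytic and more than 5% as hemolytic, and put the contact time beside each result.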